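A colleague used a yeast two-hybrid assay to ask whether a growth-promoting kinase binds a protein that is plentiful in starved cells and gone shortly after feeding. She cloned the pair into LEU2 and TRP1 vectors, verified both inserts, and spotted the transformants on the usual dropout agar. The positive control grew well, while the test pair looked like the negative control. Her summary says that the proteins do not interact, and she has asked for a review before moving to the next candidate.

The conclusion is premature. Dropout agar feeds the cells, and feeding is what makes this prey disappear. If the proteasome is clearing the fusion, the plate will be blank whether or not the proteins can bind.

Repeat the assay with the proteasome inhibitor MG-132 in the agar. Blocking the kinase that marks the prey is a poorer first choice, because a dose that protects the prey may stop growth, and a dose that permits colonies may leave degradation running. Proteasome inhibition lets even phosphorylated prey accumulate, and a standard reporter strain can still grow.

1. Prepare synthetic dextrose agar as −Leu/−Trp, −Leu/−Trp/−His and −Leu/−Trp/−Ade. Keep the reporters separate so that a weak signal can show.
2. Dissolve MG-132 in DMSO at 15 mM (7.1 mg/mL).
3. Cool the autoclaved agar to about 55°C, then add 5 mL of stock and 0.3 mL of 10% SDS per liter. This gives **75 µM MG-132, 0.5% DMSO and 0.003% SDS**. Without SDS, ordinary yeast takes up little drug.
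4. Pour a matching set with only DMSO and SDS.
5. On every plate, spot tenfold dilutions from an OD600 of 1 of the test pair and of the bait with positive and negative control preys.
6. Score after three days at 30°C.

The pair is positive if it outgrows the negative control on the same selective plate while growing comparably on −Leu/−Trp. If controls struggle only with the drug, reduce the dose. These concentrations have limited support and have not been optimized, so accept a negative only after an immunoblot shows that treatment raises the prey level. The drug should not rescue vacuolar degradation, poor expression or a misoriented fusion. Because it stabilizes many proteins, confirm a positive by in vitro binding.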